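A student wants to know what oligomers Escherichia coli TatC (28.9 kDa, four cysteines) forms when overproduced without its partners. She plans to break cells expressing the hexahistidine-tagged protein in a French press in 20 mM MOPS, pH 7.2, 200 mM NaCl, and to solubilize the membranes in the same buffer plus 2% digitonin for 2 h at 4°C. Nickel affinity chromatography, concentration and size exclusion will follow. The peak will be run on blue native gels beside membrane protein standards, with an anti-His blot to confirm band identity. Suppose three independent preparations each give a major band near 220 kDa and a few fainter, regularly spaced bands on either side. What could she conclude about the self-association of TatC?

The obvious reading is that TatC assembles with itself. A 220 kDa band is far too large for a roughly 30 kDa tagged monomer, and regularly spaced neighbours suggest complexes that differ by a repeating unit.

With four cysteines and no reducing agent, could disulfides formed after lysis have built these species? That would require efficient linking of many subunits, yet oxidation is slow in the cold at pH 7.2, and the cysteines lie mostly in or near membrane-embedded regions. Chance linking of free monomers should also give mainly dimers and a fading ladder or smear, whereas she sees the same preferred size three times, with weaker bands on both sides. Bound detergent and lipid affect migration, but membrane protein standards partly allow for this, and the remaining error only blurs the subunit count.

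The straightforward interpretation holds. Overproduced TatC can self-associate without matching amounts of its partners, forming in digitonin a predominant oligomer of roughly seven subunits, along with less abundant forms containing a few more or fewer.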